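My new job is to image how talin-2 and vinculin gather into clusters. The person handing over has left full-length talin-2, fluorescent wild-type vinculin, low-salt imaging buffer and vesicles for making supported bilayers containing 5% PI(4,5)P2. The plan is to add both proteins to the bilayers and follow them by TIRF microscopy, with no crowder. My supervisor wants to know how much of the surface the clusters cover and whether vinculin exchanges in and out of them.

My first question is what will open the talin. If these two proteins were alone in solution, vinculin would have to do it, and I would need both head–tail contacts disrupted, using N773A/E775A together with K944Q/R945Q/K1061Q. But these bilayers contain 5% PI(4,5)P2, which supplies the activation. On such membranes, talin-2 and wild-type vinculin form flat clusters without crowder, so I can follow the plan as written. Those tail residues are also implicated in lipid binding, which is another reason to leave them alone.

1. I will form bilayers on clean glass, rinse away loose vesicles and keep the surface wet. I will check fluidity by bleaching a trace lipid dye, because membrane defects can collect protein and resemble clusters.
2. I will spin the protein stocks to remove aggregates and calculate the salt they contribute, keeping the final amount equal between chambers.
3. I will add talin-2 and wild-type vinculin across a small concentration series, noting the time of addition. That will let me choose a condition where individual clusters are easy to outline.
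4. I will run vinculin without talin, and both proteins on bilayers lacking PI(4,5)P2. These controls will show whether the signal depends on talin and on the lipid.
5. I will image several fields per chamber at the same age, with identical illumination. After subtracting background and applying one threshold rule, I will divide cluster area by total imaged area to obtain coverage.
6. I will bleach whole clusters and follow the returning vinculin fluorescence, correcting for fading with unbleached neighbours. Recovery will indicate exchange with the surroundings. I will match ages here too, since exchange may slow as clusters mature.

Finally, I will repeat the measurements on independently prepared bilayers and report coverage and recovery for each preparation.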